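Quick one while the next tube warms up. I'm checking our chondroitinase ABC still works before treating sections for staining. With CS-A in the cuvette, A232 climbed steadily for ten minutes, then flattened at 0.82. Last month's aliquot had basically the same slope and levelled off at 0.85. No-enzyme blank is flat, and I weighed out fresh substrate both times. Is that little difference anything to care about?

No, your enzyme is fine. The initial slope is what measures activity, and that hasn't changed. The plateau mostly reflects how much substrate was in the cuvette, and a difference of about 4% is well within the variation from weighing and pipetting hygroscopic CS-A.

Go ahead and treat the sections at your usual concentration, with a buffer-only section alongside to confirm that any staining change comes from digestion.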